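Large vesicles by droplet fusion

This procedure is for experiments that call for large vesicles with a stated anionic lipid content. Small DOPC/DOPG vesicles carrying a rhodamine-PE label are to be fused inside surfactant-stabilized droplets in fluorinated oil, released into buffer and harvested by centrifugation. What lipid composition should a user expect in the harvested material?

Expect that it can differ substantially from the recipe. When an 84:15:1 mix is fused with Mg²⁺ in FC-40 containing Krytox and PEG–PFPE, released overnight with perfluorooctanol and pelleted, DOPC and label are retained about a third as well as DOPG. That implies a membrane with around 35% DOPG. For other mixes, oils or surfactants, shorter release, or unpelleted or giant vesicles, use these steps to learn whether there is a shift at all.

1. Set aside some starting suspension before emulsifying. It is the reference for everything that follows.

2. Sample the product after the last spin. The change belongs to the complete workflow, so an earlier sample may not represent what you use.

3. Measure both by LC-MS/MS, with EquiSPLASH at 0.05 μg/mL per lipid to standardize the signals. This is the essential step. A more negative zeta potential probably reflects DOPG enrichment, but cannot establish it, because residual Krytox could look the same.

4. Calculate final divided by initial standardized signal for every lipid, then divide by the DOPG result. These relative retentions, r, separate selective loss from general loss. Treat the label's value as approximate, since no standard matches it.

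5. Leave the recipe alone if the ratios are unchanged. Otherwise, try raising the poorly retained lipids first, using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where t is the target fraction and x the starting one. Retentions of one third put the start near 5.5% DOPG for a 15% goal.

6. Run a pilot with all other conditions fixed and repeat the analysis. The estimate holds only if retention stays the same in the new mix.

7. Measure its size and particle count. Cutting DOPG may impair fusion and yield, and a 15% start already gives about half as many vesicles as a 30% start.

8. Accept the batch when composition, size and number meet your needs, and record its measured ratio.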